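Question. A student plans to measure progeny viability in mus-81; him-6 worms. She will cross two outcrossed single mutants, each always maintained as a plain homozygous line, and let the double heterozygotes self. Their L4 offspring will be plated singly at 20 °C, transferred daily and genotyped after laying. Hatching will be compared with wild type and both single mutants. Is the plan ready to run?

Model answer. The mothers being scored segregate from heterozygous parents, so it is reasonable to ask whether something those parents carried could affect the result. A parental balancer can do so even in offspring without it. For reasons not understood, this double mutant gives no viable progeny when derived from nT1, but about 15–20% when derived from hT2.

Such a bias requires a balancer somewhere in the ancestry. Here both starting lines and the heterozygotes are unbalanced, so there is none to blame or exchange.

The plan is ready. She should plate enough animals, since about one in sixteen will be doubly homozygous, and calculate the fraction of their eggs that hatch. A value clearly below the product of the single-mutant viabilities, roughly 36%, would indicate a synthetic reduction.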